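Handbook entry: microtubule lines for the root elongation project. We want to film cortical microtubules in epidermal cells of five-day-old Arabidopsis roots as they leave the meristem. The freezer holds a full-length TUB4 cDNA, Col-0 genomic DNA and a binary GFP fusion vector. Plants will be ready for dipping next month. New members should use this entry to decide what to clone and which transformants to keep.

1. Change Thr166 of TUB4 to alanine (T166A), counting from tubulin's own initiator methionine. This matters most, because wild-type GFP-TUB4 labels shoot microtubules but stays cytosolic in roots, whereas T166A incorporates well there.
2. Fuse GFP to the N-terminus. The cDNA works without introns or a special linker.
3. Drive the fusion with about 1.5 kb of DNA upstream of the TUB4 start codon. Avoid 35S, since overexpressing GFP-TUB4 reduces seedling growth and survival.
4. Inspect about ten independent lines in elongating root epidermis, because leaves do not predict root labelling. Keep those with distinct filaments over a faint background.
5. Draw a line across each cell and divide filament crossings by its length. Check that intensity peaks match an independent microtubule label, so you know what you are counting.
6. Compare root elongation, skewing and cell-file twisting with Col-0. Reports of normal growth are only qualitative, and some markers cause helical growth.
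7. Check against another marker before measuring catastrophe or shrinkage, since normal dynamics have not been established.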